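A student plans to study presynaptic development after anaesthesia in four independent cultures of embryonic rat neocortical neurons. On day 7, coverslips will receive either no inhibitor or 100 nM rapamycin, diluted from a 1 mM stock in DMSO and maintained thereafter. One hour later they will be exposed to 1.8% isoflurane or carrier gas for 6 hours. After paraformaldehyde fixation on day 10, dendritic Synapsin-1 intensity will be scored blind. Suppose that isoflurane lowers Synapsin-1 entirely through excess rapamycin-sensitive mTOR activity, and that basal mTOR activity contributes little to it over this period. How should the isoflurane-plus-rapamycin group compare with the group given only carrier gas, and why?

The isoflurane-plus-rapamycin group should have about the same dendritic Synapsin-1 intensity as the carrier-gas group. Rapamycin at 100 nM is ample to inhibit mTORC1, and it is present from an hour before exposure until fixation. It therefore blocks the only route by which isoflurane lowers Synapsin-1. It also suppresses basal mTOR activity, but since that contributes little here, staining should not fall appreciably below control.

One difference remains between these groups, which is that only the rapamycin coverslips receive DMSO. Could three days in the solvent alter the staining or the response to isoflurane? Diluting a 1 mM stock to 100 nM is a 10,000-fold dilution, leaving 0.01% DMSO. That is a tenth of the 0.1% routinely used as a vehicle in neuronal culture, and damage to neurites and synapses generally becomes a concern at several tenths of a percent or more. Matching the solvent across groups is easy and good practice, but this trace is very unlikely to mimic or mask a rescue.

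The prediction therefore holds. Isoflurane alone should lower Synapsin-1, while isoflurane plus rapamycin should match carrier gas within the variation among the four cultures, because the excess mTOR activity responsible for the loss has been prevented.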